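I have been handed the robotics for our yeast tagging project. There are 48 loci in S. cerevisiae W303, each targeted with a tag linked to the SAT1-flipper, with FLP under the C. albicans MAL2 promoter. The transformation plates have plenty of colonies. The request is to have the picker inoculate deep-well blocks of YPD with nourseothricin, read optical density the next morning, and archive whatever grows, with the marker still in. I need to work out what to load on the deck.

Each density reading would reflect both whether a clone has the cassette and how well that cassette supports growth in selective liquid. In S. cerevisiae, the MAL2 flipper supports it poorly, although the same cells grow on selective agar. I could end up discarding correct clones as empty wells. Leaving out the drug would risk archiving cells that have lost the marker.

So I will load YPD agar trays containing 10 or 75 µg/mL nourseothricin, choosing a dose that stops the parent. I will pin onto those and scrape the resulting growth into 15% glycerol.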